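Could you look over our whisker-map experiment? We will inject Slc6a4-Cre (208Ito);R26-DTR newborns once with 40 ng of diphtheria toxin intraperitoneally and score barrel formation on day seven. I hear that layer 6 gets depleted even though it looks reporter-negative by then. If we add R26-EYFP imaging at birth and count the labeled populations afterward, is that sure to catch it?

Yes, for your cross and schedule, that reveals the layer 6 deficit. Expect roughly half the usual Tbr1-positive number.

Image at birth and day seven, keeping even dim populations on your list. Count them all after ablation, since labeling alone does not guarantee loss. For cortex, use 850 μm strips and calculate 100 × ablated count / control count against toxin-injected Cre-negative pups.

This establishes what is depleted, but it cannot tell you which loss affects barrels. Go ahead, and describe the lesion as mixed until you have tested each part separately.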